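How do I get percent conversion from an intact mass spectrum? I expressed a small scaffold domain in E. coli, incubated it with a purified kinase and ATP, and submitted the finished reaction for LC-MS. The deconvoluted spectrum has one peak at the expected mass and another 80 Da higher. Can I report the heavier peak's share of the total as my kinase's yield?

You first need a spectrum of the starting material. E. coli can phosphorylate a recombinant protein that has no kinase domain, and that phosphate adds the same 80 Da. How often this happens is unclear, so check each batch. If the heavier peak is already there and phosphatase reduces it, dephosphorylate the stock, unless your kinase needs a priming phosphate. Repurify to remove the phosphatase, then repeat the reaction. Calculate heavy/(heavy + light) at time zero and at the end, and credit your kinase with only the increase.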